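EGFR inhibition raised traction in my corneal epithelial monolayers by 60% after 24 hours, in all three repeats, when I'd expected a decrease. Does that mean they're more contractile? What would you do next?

Possibly, but higher traction alone doesn't establish it. A 60% rise in all three repeats is worth believing, provided it is relative to time-matched vehicle controls analysed with identical settings. Traction measures force passed to the gel, so it can rise through greater myosin activity, stronger matrix adhesion, or less force being balanced between neighbouring cells.

My best bet is that your controls fell. Epithelial traction can drop steeply as a sheet closes, and inhibiting MEK, downstream of EGFR, can hold it at an intermediate level. Treated cells then pull less than controls before closure and more afterwards. This may not hold for corneal cells, and 24 hours of inhibition could also simply leave fewer, larger cells with more mature focal adhesions and stress fibres while controls become crowded. Next would be a more direct increase in RhoA and myosin activity, followed by altered junctions. Your expectation could still hold at early times, since EGF can acutely stimulate contraction.

Start by counting cells per field in your existing images and checking for gaps, because free edges concentrate traction. Then run vehicle and inhibitor together at both about 80% coverage and full closure, adjusting seeding to keep culture time and exposure equal. Plot absolute traction over the cell-covered area against coverage. If controls fall while treated cells stay flat, report that treated cells lack the drop at confluence.

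Follow with a time course with a baseline and readings at about 0.5, 2, 6 and 24 hours. A rise within an hour or two favours direct signalling. A late difference that disappears at matched final density points to crowding, while one that persists suggests slower remodelling in either group.

Fix parallel gels and stain for phospho-myosin light chain, F-actin, paxillin and E-cadherin. More phospho-myosin and stress fibres would support greater contractility, whereas larger adhesions or disrupted junctions with unchanged myosin would favour altered force transmission. If your fields are suitable, monolayer stress microscopy can estimate whether tension within the sheet also rose. Adding 10 µM Y-27632 for 30 to 60 minutes tests ROCK dependence, though traction should fall under either explanation.

Finally, confirm that phospho-EGFR and phospho-ERK are still suppressed at 24 hours, since ERK can rebound, and repeat with an unrelated inhibitor, or cetuximab if the cells are human. Keep EGF and feeding times identical between groups, because fresh medium alone can shift traction.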